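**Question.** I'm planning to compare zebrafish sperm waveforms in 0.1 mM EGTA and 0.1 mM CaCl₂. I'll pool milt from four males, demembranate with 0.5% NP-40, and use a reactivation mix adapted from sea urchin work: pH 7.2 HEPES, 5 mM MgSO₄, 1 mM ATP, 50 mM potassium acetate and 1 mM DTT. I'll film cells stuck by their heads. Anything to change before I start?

**Best answer.** You're carrying a recipe from one system into two new conditions and trusting it to suit both. Preparations have their own working ranges, and one that sits far from the inherited setting can look dead when it's perfectly capable. Plant biologists meet this with enzymes that soften leaves: an acid-loving one does almost nothing in ordinary neutral saline.

Your risky inheritance is the ATP. It could leave you with no calcium waveforms, perhaps poor controls too, and the false impression that calcium by itself paralyses these sperm.

Many species reactivate happily at millimolar ATP. In zebrafish, for reasons unknown, turning it up speeds the beat while shrinking the fraction that beats. At your calcium level, nominally pCa 4, just 150–200 µM can eliminate movement even though some EGTA cells carry on. That cutoff rests on thin evidence, so check it in your buffer.

Run a pilot at 50, 100, 150 and 200 µM ATP in both solutions, including 50 µM ADP for more consistent frequencies. Record the fraction moving and the beat rate separately. Then adopt for both arms whichever level gives the most steady beating in calcium, probably near 50 µM, and accept the slower beat.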